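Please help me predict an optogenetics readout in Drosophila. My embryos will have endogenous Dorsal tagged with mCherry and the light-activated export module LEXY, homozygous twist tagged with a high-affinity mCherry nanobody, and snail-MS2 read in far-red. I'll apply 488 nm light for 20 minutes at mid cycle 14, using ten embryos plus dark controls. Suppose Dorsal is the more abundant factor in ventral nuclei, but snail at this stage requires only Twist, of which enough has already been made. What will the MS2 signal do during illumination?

The outcome depends on where Twist is during illumination, so it helps to follow one Twist molecule. As soon as it is made and folded, it carries a high-affinity binding site for mCherry. The mCherry in this embryo is attached to Dorsal and LEXY. Because Dorsal is the more abundant partner and both twist alleles are tagged, most Twist will be bound to Dorsal-mCherry-LEXY, with no untagged reserve. In darkness the complex stays in ventral nuclei, so snail can be transcribed and the dark controls can look normal.

When the 488 nm light comes on, LEXY exposes its export signal and Dorsal leaves the nucleus within a few minutes. A tight nanobody complex generally lasts much longer than a passage through the nuclear pore, so Twist should travel with it. Having made enough Twist does not help if that protein is now in the cytoplasm.

Twist could escape this if it dissociated and returned, or if its own import signal and DNA binding outweighed export. However, enough would have to remain nuclear to sustain snail for twenty minutes. Released or newly made Twist meets excess mCherry and is captured again, while reimported complexes are exported again for as long as the light stays on. Some residual nuclear Twist is plausible, but substantial depletion is more likely.

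The snail MS2 spots should therefore fade and largely disappear, roughly within five to ten minutes as export proceeds and nascent transcripts clear, while dark controls continue transcribing. Recovery is likely after the light is removed. This would mimic a requirement for Dorsal even though the cause is loss of nuclear Twist. Testing Dorsal alone requires untagged Twist, or a Twist label that does not bind the Dorsal fusion, in which case snail should continue through illumination.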